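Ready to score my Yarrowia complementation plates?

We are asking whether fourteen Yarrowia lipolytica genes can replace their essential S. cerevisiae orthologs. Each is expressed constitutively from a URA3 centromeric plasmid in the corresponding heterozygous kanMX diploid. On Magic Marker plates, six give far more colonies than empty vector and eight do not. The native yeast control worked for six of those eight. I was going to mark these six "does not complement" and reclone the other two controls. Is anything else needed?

Best answer: Yes, all eight need tetrad dissection. Plating can miss on the order of a third of genuine complementation. The reason is unsettled, though background colonies can mask partial rescue, so a good native control does not make a negative trustworthy. Plating can also miss rescue by the native gene itself, so hold off on recloning.

1. Accept your six positives once you confirm that the haploids depend on the plasmid and therefore fail on 5-FOA.
2. Dissect the other eight, each with its empty-vector and native controls. Your existing diploids are suitable. Start with twenty tetrads per strain on nonselective medium, so that every spore can be scored.
3. Allow about a week, then count survivors, however small. Empty vector should yield no more than two per tetrad. Rescue produces some tetrads with three or four, and three is enough because the plasmid does not reach every spore.
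4. Replica-plate onto G418, medium without uracil, and 5-FOA. A rescued deletion spore is G418 resistant, Ura+ and unable to grow on 5-FOA.
5. Count the G418-sensitive, Ura+ spores. These wild-type plasmid carriers estimate how many deletion spores had a chance of rescue. Keep dissecting until you have about fifteen.
6. Write "complements" when rescued spores recur, adding "partial" if their colonies are consistently smaller than those rescued by the native gene. Write "does not complement" only when enough dissection finds none and the native gene rescues. Write "unresolved" if the native gene fails in tetrads or deletion spores survive with empty vector.

Even a solid negative could reflect expression, localization or codon usage rather than a different function.

The miss rate comes from narrow evidence, and other labs have had mixed experiences. Give plating and dissection their own columns and check how often yours disagree. Little is known about false positives on plates, so consider dissecting a few positives too.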